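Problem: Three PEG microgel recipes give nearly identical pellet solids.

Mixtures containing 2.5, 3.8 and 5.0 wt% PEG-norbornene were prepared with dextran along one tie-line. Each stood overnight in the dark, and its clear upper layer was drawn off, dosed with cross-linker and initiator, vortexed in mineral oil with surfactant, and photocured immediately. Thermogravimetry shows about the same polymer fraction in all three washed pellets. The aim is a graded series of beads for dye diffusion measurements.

The usual first move is to consult the phase diagram and choose tie-lines with different PEG-rich endpoints. That is the right fix here.

Endpoints can mislead when PEG and dextran phases are vortexed together and cured straight away. Mixing then appears to partly homogenize them, and pellet content follows overall PEG. In this procedure, however, the upper layer was equilibrated and removed before vortexing. It meets only oil, so there is no dextran-rich phase for it to blend with. Recipes on one tie-line supply different amounts of the same upper layer, and matching pellets are expected.

1. Select three tie-lines with well-separated PEG-rich endpoints, using a diagram for your polymers and working temperature.

2. Pick a mixture well inside the two-phase region on each. The upper layer's share of the total mass is (P − Pb)/(Pt − Pb), where P, Pt and Pb are the PEG concentrations overall, in the upper layer and in the lower layer. Scale the batch to supply enough.

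3. Let the mixtures settle until both layers are clear, then collect the upper one without disturbing the interface.

4. Add cross-linker at a fixed thiol-to-norbornene ratio and initiator at a fixed concentration. Calculate the precursor's PEG concentration as Pt × (mass of collected layer)/(mass after additions).

5. Emulsify and cure every batch under the same conditions.

6. Wash away oil, surfactant and residual dextran, swell the beads fully in water, and pack them with identical centrifuge settings.

7. Run thermogravimetry, dividing the loss at about 350–425 °C by the wet sample mass. Plot this against precursor concentration and adjust your tie-lines as needed.

Expect pellet values below the precursor concentrations, because the beads swell and water fills the gaps between them.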